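Panning on cultured cells is meant to find antibody-like proteins that bind cell surfaces. The cells also lay down matrix, however, and matrix binders get collected too. Plain collagen lacks most of the relevant targets, so unwanted clones are removed on matrix made by those same cells.

Wall digestion is meant to reveal proteins covalently anchored to a bacterium. It also frees proteins that are merely lodged there too tightly to wash out. Neither harvest distinguishes true components from close associates.

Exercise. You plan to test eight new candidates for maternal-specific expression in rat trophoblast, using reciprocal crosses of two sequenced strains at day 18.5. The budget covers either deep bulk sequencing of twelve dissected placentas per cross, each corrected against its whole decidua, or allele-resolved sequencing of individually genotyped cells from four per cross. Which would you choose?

Solution. Rat trophoblast invades the uterus, so a dissected placenta is likely to retain maternal cells, just as a monolayer retains matrix or a wall retains lodged protein. Their transcripts would make biallelic genes look maternally expressed in every replicate. Whole decidua resembles plain collagen in being an incomplete imitation of what actually sticks.

In mice, decidual correction can balance the genome overall yet leave interface genes biased, probably because the thin adhering layer is diluted in the reference. Strong reciprocal bias without decidual or blood enrichment thus cannot establish imprinting. In rats this is a suspicion, which the second design can test.

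Choose the individual cells. Verify fetal identity from paternal alleles at many other loci, and score the eight genes in trophoblast alone. A truly imprinted gene should keep its bias there in both crosses.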